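What ends up in a cell sorter's negative tube? With spleen from chickens carrying a reporter for the receptor CSF1R, it receives some perfectly good dendritic cells. They have the receptor but, for unknown reasons, little or no fluorescence.

With mouse hearts shortly after infarction, it receives most of the activated fibroblasts, probably because their activation reporter lights up later than the protein appears. Comparisons between the tubes are diluted accordingly. Wherever tagging is incomplete, the supposed outsiders include insiders.

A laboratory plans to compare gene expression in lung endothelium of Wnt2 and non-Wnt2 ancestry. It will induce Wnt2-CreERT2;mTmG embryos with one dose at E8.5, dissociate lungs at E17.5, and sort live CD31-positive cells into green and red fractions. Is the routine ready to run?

One group is defined solely by failure to acquire a tag. Descendants of unrecombined Wnt2 progenitors will join it, as the dark dendritic cells and fibroblasts join theirs. Differences will blur, and capillaries may appear to belong wholly to the other lineage.

Unlike a receptor or an activation protein, ancestry cannot be checked with an antibody, so a second reporter is needed. Sharing the Rosa26 locus does not make reporters equally efficient: with this driver, dimmer R26R-EYFP often marks upwards of ten times as many cells as mTmG, for reasons still unclear. Pilot both within litters, comparing labelled fractions and their endothelial content. Then sort on EYFP, and describe the negative fraction as being of unresolved ancestry.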